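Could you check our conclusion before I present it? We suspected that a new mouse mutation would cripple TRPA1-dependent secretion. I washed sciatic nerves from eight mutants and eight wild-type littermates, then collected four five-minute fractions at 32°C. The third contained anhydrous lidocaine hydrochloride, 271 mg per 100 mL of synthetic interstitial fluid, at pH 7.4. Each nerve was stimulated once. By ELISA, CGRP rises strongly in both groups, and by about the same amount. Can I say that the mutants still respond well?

Start by converting your recipe to molarity, because the concentration decides whether similar responses mean anything. Anhydrous lidocaine hydrochloride weighs about 271 g/mol, so your 2.71 mg/mL is 10 mM.

Matching genotypes can mislead at 30 mM. At that strength, wild-type nerves release less CGRP, while a route needing neither TRPA1 nor TRPV1 appears, fed partly by internal calcium stores. Even a nerve lacking both channels can then look normal. You worked at 10 mM, where losing either channel removes over nine tenths of the response. A crippling defect should have been obvious, so go ahead with the ordinary analysis.

1. Convert the ELISA readings to CGRP concentrations using your standard curve, treating both genotypes identically.
2. For each nerve, subtract the second fraction from the third. This gives the release evoked by lidocaine above that nerve's own baseline.
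3. If you used both nerves from a mouse, average them so that each animal contributes one value.
4. Plot all the values by genotype, with their medians.
5. Compare the groups with a two-sided Mann–Whitney test, and report the estimated difference with its confidence interval.

If those calculations bear out your description, you can say that lidocaine-evoked, channel-dependent secretion is largely preserved in the mutants. Your results would argue against a severe loss of TRPA1 function in this preparation. They would not prove that the genotypes are identical, since eight animals per group could miss a modest impairment. The confidence interval will show how large a deficit remains plausible.

There is no reason to repeat the work at another concentration. In particular, a stronger solution would make a hidden defect harder to find. Put the concentration and exposure time on your slide, and present the result as it stands.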